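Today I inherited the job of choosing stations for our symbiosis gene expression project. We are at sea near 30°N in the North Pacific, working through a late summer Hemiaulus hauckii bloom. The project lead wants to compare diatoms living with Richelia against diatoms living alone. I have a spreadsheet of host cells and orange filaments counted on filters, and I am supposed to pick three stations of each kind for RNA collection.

These numbers arise when someone scans a membrane for orange fluorescence. Richelia that emits only red goes unseen there, so my supposedly solitary diatoms could nearly all have partners. Before choosing, I need fresh tow material from each candidate station. I will count living cells on glass, squash them gently, and search the dispersed contents for trichomes with terminal heterocysts, letting red fluorescence through. Mean heterocysts per scored host times bottle hosts per litre gives abundance. If every station proves well colonised, our comparison has no symbiont-free group.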